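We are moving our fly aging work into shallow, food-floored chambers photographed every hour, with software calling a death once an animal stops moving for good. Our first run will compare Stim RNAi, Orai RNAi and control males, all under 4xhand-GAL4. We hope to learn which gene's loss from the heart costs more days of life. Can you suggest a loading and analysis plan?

Death times from these crosses reflect damaged wings as well as damaged hearts, probably because hand is also expressed in wing hearts. Cameras cannot separate those contributions, and neither can normal-winged controls.

Before loading, take both wings off every male, controls too, on its eclosion day. Subtract each knockdown's median lifespan from the wingless control median, then verify with wing-sparing tinC-GAL4. Skipping this could exaggerate the losses two- to threefold. That size is uncertain, especially in chambers, so fill some with intact flies and compare the deficits.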